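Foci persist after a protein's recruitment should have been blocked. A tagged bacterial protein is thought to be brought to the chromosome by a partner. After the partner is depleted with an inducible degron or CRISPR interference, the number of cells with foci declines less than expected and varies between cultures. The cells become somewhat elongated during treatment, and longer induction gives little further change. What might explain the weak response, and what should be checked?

Incomplete depletion is the likeliest explanation, especially given the variation between cultures. A little partner may suffice for recruitment, and longer induction won't help once knockdown plateaus or escapers take over. Blot for the partner against a dilution series of untreated lysate, in the cultures you image. If it persists, use fresh colonies and inducer, try another guide, or combine CRISPRi with the degron. Normal-length cells with bright foci among elongated ones suggest escapers.

Next, scoring may hide a real effect. Longer cells can hold more chromosomes, so they are likelier to retain at least one focus. Reanalyze your existing images for foci per micron and the fraction of cellular fluorescence in foci. If the protein is scarce and its foci faint, the plateau may be background, since free fluorescent protein can give apparently immobile spots that untagged cells lack. This isn't seen in every lab, so check by expressing the fluorophore alone from the same promoter, treating and scoring it identically. Only an excess over that control suggests remaining binding.

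Elongation could also reflect replication stress and the SOS response, creating damage sites that recruit the protein independently. Check an SOS reporter, sample before elongation begins, and include a nontargeting guide or degron-free control with inducer. CRISPRi can also silence downstream genes, so test rescue with a guide-resistant partner.

Finally, the foci may be stable old complexes or tag-driven aggregates. Aggregates tend to be polar and outside the DAPI-stained nucleoid, and a monomeric tag often cures them. Recovery after photobleaching would show that recruitment continues.

If chromosomal foci above background survive verified depletion, test an interaction-defective mutant, because there may be a second recruitment route.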